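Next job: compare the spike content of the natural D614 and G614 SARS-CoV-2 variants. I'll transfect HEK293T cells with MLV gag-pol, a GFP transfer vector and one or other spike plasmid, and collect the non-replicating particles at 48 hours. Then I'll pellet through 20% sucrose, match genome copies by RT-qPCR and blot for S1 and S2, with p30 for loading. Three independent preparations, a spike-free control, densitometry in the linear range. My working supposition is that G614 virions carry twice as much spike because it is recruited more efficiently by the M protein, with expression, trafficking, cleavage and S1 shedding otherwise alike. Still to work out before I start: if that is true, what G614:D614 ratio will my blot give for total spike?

I'll trace the proposed cause through to the blot. The supposition is that G614 spike is recruited more efficiently by M, the coronavirus membrane protein that organizes assembly at the ER-Golgi intermediate compartment. For that to give a twofold difference in my particles, M has to be present when they form. My transfection contains MLV gag-pol, a GFP vector and spike. Nothing encodes M, and HEK293T cells don't supply it.

Could MLV Gag stand in for it? Gag has a matrix domain, but that is unrelated to coronavirus M, and it drives budding mainly at the plasma membrane. Spike gets into these particles largely by being present in the membrane where they bud. For the twofold difference to carry over, Gag would have to favor G614 by coincidence and to the same degree, and nothing here suggests that. The mismatch between particle types therefore removes the whole of the proposed effect.

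I also wonder whether S1 loss or spike-bearing vesicles in the pellet could create a difference. But I've supposed that expression, trafficking, cleavage and shedding are alike, so both should affect the variants equally. Matched genomes and even p30 will show that I loaded comparable numbers of particles, while telling me nothing about the missing interaction.

If my supposition is true, I should get a G614:D614 total spike ratio of about 1:1, with similar S1 and S2 bands, even though authentic virions would differ twofold. That result would not count against the hypothesis, and a reproducible 2:1 ratio here would point to something independent of M. To test recruitment by M, I'd use noninfectious, genome-free coronavirus-like particles made from M, E and N with each spike, and compare S2 relative to M, keeping the MLV particles as the M-independent comparison.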